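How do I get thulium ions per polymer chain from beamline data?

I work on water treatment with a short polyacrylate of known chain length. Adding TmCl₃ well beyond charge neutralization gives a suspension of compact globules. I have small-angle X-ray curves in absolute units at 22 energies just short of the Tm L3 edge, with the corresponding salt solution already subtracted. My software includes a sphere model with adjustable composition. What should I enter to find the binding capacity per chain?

**Best answer:** Enter three ingredients: chain·Tmₓ, polymer-free TmCl₃ and water. Your globules may be richer in salt than the liquid around them, and that surplus remains after subtraction. With just one polymer–metal composition, the software must attach it all to chains, possibly inflating capacity by an order of magnitude.

Give the complex (1) and salt (2) separate volume fractions φ and densities d. Using formula masses M and electron counts Z, calculate:

nᵢ = φᵢdᵢN_A/Mᵢ

A = n₁Z₁ + n₂Z₂ − (φ₁ + φ₂)(0.334 e/Å³)

B = xn₁ + n₂

Split your curves according to I = I_S + 2f′I_C + (f′² + f″²)I_R. Then fit those three terms globally to A²P, ABP and B²P, where P is the absolute scattering factor for lognormal spheres. Your capacity is x, whereas B/n₁ includes the salt.

This approach has support from only one peptide, and scattering alone won't uniquely locate the metal. Scan x with sensible density and fraction limits to see how much chi-squared changes. Also measure a washed pellet, using ICP-OES for thulium and organic carbon analysis for polymer, and trust that if the scan is shallow.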